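Two hours on ice can strip mouse blood of most of its plasma arginine. Ornithine rises meanwhile, probably because the enzyme arginase keeps making one amino acid from the other inside the tube, however clean the draw.

Platelets in citrated blood also change while waiting. On a gentle mixer they gather into clumps, until a normal count looks low. In both cases the instrument reports what the sample has become since collection.

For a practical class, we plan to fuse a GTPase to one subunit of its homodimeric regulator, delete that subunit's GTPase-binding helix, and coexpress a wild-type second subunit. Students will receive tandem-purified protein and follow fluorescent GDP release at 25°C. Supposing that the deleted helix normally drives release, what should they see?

Here too, separable components have time to regroup, replacing the original species with later ones. Purification corresponds to the blood draw, and intact complex to arginine. The product is wild-type homodimer, formed from escaped second subunits. It can probably stimulate the GTPase from solution, so students may see nearly normal release and wrongly dismiss the helix.

Although outside the dimer interface, this deletion can break up the purified complex, and high activity shows dispensability only in a construct verified as intact. Gel-filter cold just before class. Check each construct by size exclusion with multiangle light scattering at 25°C, and supply the wild type, double deletion and reciprocal mutant. An intact, active reciprocal mutant shows that the tethered helix suffices.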